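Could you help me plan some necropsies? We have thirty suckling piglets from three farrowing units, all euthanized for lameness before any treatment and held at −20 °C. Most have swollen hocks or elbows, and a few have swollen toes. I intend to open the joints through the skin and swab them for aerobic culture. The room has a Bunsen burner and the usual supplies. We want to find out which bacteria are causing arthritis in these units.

Plan on using alcohol followed by flame at every site. Searing looks thorough, but it can miss bacteria in hair and skin folds, and you may find over half your cultures mixed if you rely on it alone. Alcohol beforehand may cut that by about half, which still leaves enough contamination to require controls.

1. Thaw the piglets under refrigeration, and keep the body cavities closed until swabbing is finished.
2. Choose each animal's two worst joints and, if available, a normal-looking opposite joint. Sample that control first.
3. Clean off dirt and **apply 70% alcohol to the skin**.
4. Allow it to evaporate, and clear the bottle and wipes away from the burner.
5. Flame the area for 2–4 seconds.
6. Cut in with a fresh sterile blade for each joint.
7. Rub the swab on the synovial membrane, avoiding the incision edges. Dispatch it in Amies medium that day.
8. Open the joint completely and describe any lesions.

Starting with your first batch, calculate mixed cultures divided by joints sampled, separately for affected joints, controls and each joint type. Toes and fetlocks are likely to be worst. If the fraction stays high, consider aspirating fluid from future cases under sedation or immediately after euthanasia.

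Then compare how often each organism appears in affected and control joints. *Staphylococcus hyicus* both lives on skin and causes arthritis, so merely finding it proves little. Trust moderate or profuse pure growth of a known pathogen from a damaged joint most, and request histology when unsure. Remember that a normal-looking joint in a lame piglet may be infected.

The size of the alcohol benefit is uncertain, and mixed growth only approximates contamination, so keep checking your own figures.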